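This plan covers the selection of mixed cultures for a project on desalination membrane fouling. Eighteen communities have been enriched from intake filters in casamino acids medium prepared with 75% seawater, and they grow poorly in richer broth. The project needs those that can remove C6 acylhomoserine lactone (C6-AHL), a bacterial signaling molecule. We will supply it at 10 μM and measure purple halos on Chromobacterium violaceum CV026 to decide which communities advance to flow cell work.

The central design decision is that communities will grow in their enrichment medium but meet the signal in phosphate-buffered saline (PBS). Incubating this dose in seawater casamino acids medium can leave no halo even when nothing is living in it, so dosing the cultures directly could advance all eighteen. The mechanism is uncertain. Both alkaline ring opening and interference with CV026 are plausible, so we will not rely on adding buffer to the medium.

The work will proceed in this order.

1. Verify that C6-AHL held in sterile PBS for the full assay period still produces a strong halo.
2. Grow each community until turbid. Centrifuge 0.5 mL at 7,000 × g for 5 minutes, draw off all the liquid, and rinse the pellet once with PBS.
3. Suspend it in 0.5 mL of 1× PBS with 10 μM C6-AHL. Prepare cell-free PBS tubes with and without signal.
4. Incubate everything for 24 hours at 30°C and about 150 rpm, then verify a pH below 7.5.
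5. Spin again and dispense equal supernatant volumes into 6 mm wells in LB plates topped with 5 mL of 0.7% agar, seeded 1:100 with overnight CV026. Measure halos after 24 hours at 30°C.

A run is valid only if the incubated cell-free signal control is distinctly purple. Communities with smaller or missing halos become candidates. If nearly all qualify, we will investigate an artifact such as medium carryover.

Candidates will be retested after 15 minutes at 100°C, where persistent loss points to adsorption or heat-stable activity. Ethyl acetate extracts will undergo liquid chromatography with mass spectrometry, and percent removal will be reported as 100 × (1 − sample signal / incubated control signal).

Negatives will be reported as having no detected activity, since the transfer discards enzymes already secreted and may stress salt-dependent members. Any saltier replacement buffer must first pass step 1.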